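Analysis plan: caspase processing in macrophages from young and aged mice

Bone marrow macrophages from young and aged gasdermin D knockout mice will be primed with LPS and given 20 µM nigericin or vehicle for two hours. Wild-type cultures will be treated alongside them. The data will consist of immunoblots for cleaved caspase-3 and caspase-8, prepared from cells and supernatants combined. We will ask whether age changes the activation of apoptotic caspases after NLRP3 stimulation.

We will use nigericin as proposed. The choice of trigger becomes a concern when death is classified by appearance, because nigericin can swell knockout macrophages, probably osmotically, despite active apoptotic caspases. Such imaging calls for 5 mM ATP and for timing any caspase-3/7 reporter against membrane permeabilization, since pyroptotic cells also become positive. Our outcome is protein cleavage, so no cell can be misclassified by its shape.

Each cleaved band will be measured within the linear range of detection, corrected for background and divided by its lane's loading control. Both ages will appear on every gel. Replicate wells will be averaged so that the mouse is the unit of analysis.

For each caspase, we will compare log-transformed values between ages in stimulated knockouts, with gel as a blocking factor, and report the fold difference with its 95% confidence interval. Because knockout responses are not uniform across laboratories, we will confirm from the planned vehicle lanes that nigericin induces cleavage in our cultures. No ATP arm or live imaging is required.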